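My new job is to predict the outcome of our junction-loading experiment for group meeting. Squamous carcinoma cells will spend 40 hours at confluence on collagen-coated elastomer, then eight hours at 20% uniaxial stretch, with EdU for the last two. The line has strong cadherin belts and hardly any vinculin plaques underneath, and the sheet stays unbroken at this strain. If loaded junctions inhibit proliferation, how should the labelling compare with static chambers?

People will ask about tears setting off wound repair, but this sheet stays intact. What bothers me is that the hypothesis concerns one load-bearing structure and the apparatus pulls on two. An output fed by both an accelerator and a brake reports only their balance, so pressing both may produce no change at all.

The junctions are our proposed brake. The accelerator would be focal adhesion kinase (FAK), at the collagen contacts. I'm tempted to dismiss it because the plaques are so scarce, yet stretch can activate FAK in cells that look just like these. Labelling could therefore match the static chambers even if our hypothesis is right, and we would abandon it wrongly. Cancellation is the probable explanation, but the evidence is narrow and other groups get varying results, so I'll present it as something to test.

I'll propose four stretched and static pairs, because the junctional effect may show only with FAK inhibited. If masking applies, the stretched-to-static EdU ratio should be near one with vehicle, below one with inhibitor, still below one with inhibitor plus control knockdown, and back near one with inhibitor plus α-catenin knockdown.

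We'll start with 10 µM PF-573228, present from two hours before stretch to the end, in the static partners too, and do four independent runs. In spare chambers, I'll image basal FAK phospho-Tyr925 to check that stretch raises it and the drug prevents the rise.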